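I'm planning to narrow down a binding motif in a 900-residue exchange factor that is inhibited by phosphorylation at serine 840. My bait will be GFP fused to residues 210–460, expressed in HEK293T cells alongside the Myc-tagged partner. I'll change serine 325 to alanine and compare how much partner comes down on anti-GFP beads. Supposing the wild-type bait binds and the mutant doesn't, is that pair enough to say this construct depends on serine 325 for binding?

The bait ends at residue 460, so serine 840 isn't in it. That settles which constructs I need.

With the full-length protein, I would have to consider whether the substitution had increased inhibitory phosphorylation. Human GEF-H1 does this when overexpressed in HEK293T cells: S399A raises S886 phosphorylation and loses IKKε, yet binds again once S886 is also alanine. For a bait carrying its inhibitory site, I'd therefore measure phosphorylation there and add a double mutant. My fragment cannot be phosphorylated at a residue it lacks, and there is nothing at that position to mutate.

The ordinary comparison will do. I'll transfect the wild-type fragment, S325A and GFP alone in parallel, check the inputs, and divide recovered partner by recovered bait. A loss could reflect either contact or local folding, so I'll word the claim as a requirement within this fragment. If both baits come down well and only wild type carries the partner, I'll report that the fragment's binding depends on serine 325. I'm ordering primers for S325A alone.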